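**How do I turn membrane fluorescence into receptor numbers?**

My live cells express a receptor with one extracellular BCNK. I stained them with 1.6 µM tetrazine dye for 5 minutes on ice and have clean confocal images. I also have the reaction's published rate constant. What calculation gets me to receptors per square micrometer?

**Best answer:** Skip the rate constant. On cells, labeling surges for 1-2 minutes and then crawls, leaving roughly 20% of an exposed site tagged. Longer, warmer or stronger staining gives diminishing returns, and extra dye can injure cells.

Add a cytoplasmic eGFP and measure each fluorophore's molecular brightness B by fluorescence correlation spectroscopy, using BCNK-reacted dye. From membrane photon counts, calculate N = mean counts / (dwell time × B). Divide your dye density by the labeled fraction, N(dye) / [N(eGFP)/0.8]. Findings differ between labs, so verify that 20% yourself.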